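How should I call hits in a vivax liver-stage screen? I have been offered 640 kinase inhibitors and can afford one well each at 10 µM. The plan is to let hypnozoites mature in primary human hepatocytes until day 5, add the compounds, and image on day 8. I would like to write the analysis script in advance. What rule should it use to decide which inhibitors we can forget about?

Best answer: The usual rule drops everything below an inhibition cutoff, but it could throw away real actives. Hypnozoite numbers often bounce back at concentrations that damage the liver cells.

Have your script count host nuclei too. If they are down roughly 20% or more against vehicle, output "unresolved" regardless of parasite number, and queue that inhibitor for a dilution series. Don't expect many rescues, as this is a precaution. Decide from the doses where nuclei are preserved. Apply your ordinary cutoff to screening wells with intact nuclei, and confirm whatever passes.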